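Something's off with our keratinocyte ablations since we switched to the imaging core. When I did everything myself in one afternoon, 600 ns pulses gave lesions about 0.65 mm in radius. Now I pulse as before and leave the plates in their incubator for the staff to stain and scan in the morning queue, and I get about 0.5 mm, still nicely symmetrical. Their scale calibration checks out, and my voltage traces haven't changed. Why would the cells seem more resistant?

Your cells are probably just as sensitive, and the lesion is closing overnight as dead cells detach and survivors move in. That puts the edge in a stronger field and inflates the apparent threshold. Keratinocytes migrate readily into a wound, and losing 0.15 mm of radius over about 16 hours takes only 10 µm per hour. Even advance from all sides would keep it symmetrical.

The next possibility is recovery at the margin. If you used to stain within minutes of pulsing, some cells that took up dye may have been leaky but alive. Less likely, the core's washing or thresholding differs from yours. Washing can remove dead cells, so measure to the edge of the living sheet.

Lesions don't shrink in every culture, so check by pulsing three plates together. Stain one yourself, using separate wells at your old interval and at 2 and 4 hours. Stain another the next morning, and send the third through the queue. If both morning plates give 0.5 mm, it's the delay, whereas if only the core's does, compare protocols. Photograph the same marked edge in phase contrast that afternoon and next morning too. Migration shows as an advancing sheet of spread cells, while recovered cells stay put.

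The simplest fix is to pulse in the morning and book staining and scanning at a set interval of 2 to 4 hours, after resealing but before much closure. Otherwise, use a fixable dead cell stain at that interval, fix in 4% formaldehyde for 15 minutes and leave the plates in PBS, protected from light. Propidium iodide won't stay reliable after fixation. Keep the existing afternoon and overnight datasets separate.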